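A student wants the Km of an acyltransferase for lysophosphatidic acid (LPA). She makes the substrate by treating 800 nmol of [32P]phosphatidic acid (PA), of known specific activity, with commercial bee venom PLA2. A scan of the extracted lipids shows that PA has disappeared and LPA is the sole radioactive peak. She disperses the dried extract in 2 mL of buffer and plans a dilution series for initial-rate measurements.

Question 1. Most people would first take the stock to be 400 µM. Why might that mislead her?

Answer. It assumes complete survival and recovery of LPA. The PLA2 may contain phosphatase activity that produces nonradioactive monoglyceride and water-soluble phosphate, neither of which appears in her scan. Overstating the substrate concentration would inflate Km.

Question 2. How can she tell whether this happened?

Answer. Evidence is limited and supplies no typical loss, so she tests her own lot against an enzyme-free incubation. She counts the input and both phases, clears aqueous LPA with butanol, and calculates the dephosphorylated fraction as (digest phosphate counts − control phosphate counts) / input counts. She also seeks monoglyceride against standards, using hexane/diethyl ether/acetic acid (60:40:1) TLC and primuline.

Question 3. What should she use for the kinetics?

Answer. She should use TLC-purified LPA, rechecked by staining, because accompanying lipids could affect rates. Its counts divided by the PA's decay-corrected specific activity give moles, and dividing by volume gives the concentration for her fit.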